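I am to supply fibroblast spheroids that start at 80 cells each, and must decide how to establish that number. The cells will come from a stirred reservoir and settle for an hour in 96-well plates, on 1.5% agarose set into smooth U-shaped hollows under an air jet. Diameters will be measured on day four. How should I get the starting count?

Counting at the dispenser would be easiest, though it assumes that everything sent down a slope reaches the bottom. That fails on a torn surface, which can hold particles without being sticky. Pulling a solid mold from agarose can leave such walls, stranding perhaps 10–50% of cells, most for days, and making the seeded number only an upper bound.

But nothing is pulled out of my wells. The gel sets against air, so there is no release step to tear it, and an hour is ample for settling that takes minutes on smooth walls.

The usual delivery count will do. I'll keep the reservoir stirred, count about ten test dispenses, and adjust the concentration until they average 80. Then I'll seed the plates and report the mean and standard deviation as cells seeded per well.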